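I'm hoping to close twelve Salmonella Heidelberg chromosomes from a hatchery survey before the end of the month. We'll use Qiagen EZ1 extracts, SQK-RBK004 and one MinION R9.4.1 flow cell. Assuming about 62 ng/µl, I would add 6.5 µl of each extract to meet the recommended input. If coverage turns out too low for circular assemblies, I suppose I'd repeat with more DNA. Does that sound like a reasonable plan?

A thin run from that setup would look like a shortage of DNA, and adding more extract would be the wrong response. EZ1 eluate inhibits the rapid prep above 2 µl, and you would already be using over three times that. This is something learned through use rather than formally compared, but plan around it from the first run.

You also have less need of DNA than the protocol suggests. With your serovar, kit and flow cell, roughly 125 ng of unpurified, diluted extract can yield a closed chromosome, and 2 µl of yours holds 124 ng. Putting all twelve through beads would cost time for no detectable gain in coverage, read length or closure.

Check the concentrations by Qubit. Only a sample providing much less than 125 ng needs a 1× AMPure cleanup, eluted in 20 µl of water and requantified so you can load up to 400 ng.

At 62 ng/µl, pipette 2 µl into 5.5 µl of water and run all twelve for 48 hours. Assemble with Flye, and if a chromosome is open, try Canu on the same reads.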